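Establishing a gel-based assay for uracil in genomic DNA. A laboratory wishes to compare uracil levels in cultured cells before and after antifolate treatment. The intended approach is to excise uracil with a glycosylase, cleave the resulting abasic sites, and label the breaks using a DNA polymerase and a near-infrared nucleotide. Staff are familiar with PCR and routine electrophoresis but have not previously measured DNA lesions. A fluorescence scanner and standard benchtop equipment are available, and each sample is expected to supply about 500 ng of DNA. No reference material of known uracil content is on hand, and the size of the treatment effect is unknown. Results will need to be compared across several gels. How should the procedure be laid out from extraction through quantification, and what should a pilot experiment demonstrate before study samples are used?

Measure glycosylase-dependent labelling per unit DNA against a shared reference.

1. Extract gently with RNase treatment, avoiding prolonged heat.
2. Split samples into 100 ng duplicates with and without UDG, all receiving endonuclease IV, for 30 minutes at 37 degrees.
3. Label with polymerase I, dNTPs and dye-dUTP for a fixed time, then stop with EDTA. Clean up on P30 gel-filtration spin columns, because some dye-dUTP stocks contain fluorescent impurities that run with DNA and inflate its signal.
4. Run on 0.8% agarose for an hour, scan, then stain for total DNA.
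5. Normalise to DNA, subtract the minus-UDG value, and divide by an aliquoted reference included on every gel.

The pilot should demonstrate low no-DNA and no-polymerase blanks (rechecked with each dye lot), complete digestion, linearity, spike recovery and between-gel variation smaller than a trial treatment effect. PCR products made with graded dUTP fractions and Taq provide approximate standards. Report relative levels unless calibrated by mass spectrometry.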